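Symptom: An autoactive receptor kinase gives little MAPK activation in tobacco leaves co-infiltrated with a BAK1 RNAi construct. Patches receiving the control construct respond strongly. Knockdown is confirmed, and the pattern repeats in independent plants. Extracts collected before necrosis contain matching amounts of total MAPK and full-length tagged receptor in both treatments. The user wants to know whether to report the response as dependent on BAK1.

Action: Accept the usual interpretation. Such results are confounded when co-receptor silencing reduces the supply of receptor, but receptor amounts match in these extracts. Divide phospho-MAPK by total MAPK for each patch, using unsaturated images, and compare RNAi with control patches in a paired analysis across plants. Report the effect and its confidence interval, and include the receptor blot. State that full MAPK activation depends on BAK1, or on related SERKs if the construct also targets them. No additional experiment is needed to exclude receptor shortage.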